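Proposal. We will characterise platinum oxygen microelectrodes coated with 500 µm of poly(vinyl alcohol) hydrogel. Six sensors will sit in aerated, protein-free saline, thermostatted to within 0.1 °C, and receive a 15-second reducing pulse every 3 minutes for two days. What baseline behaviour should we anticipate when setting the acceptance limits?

Review. Temperature is the usual concern in a long oxygen record, but your thermostat deals with it. My concern is that each sensor is electrically driven 960 times. Any trace that one operation leaves behind can add to the next, even when the surroundings recover fully between them.

Here each pulse reduces oxygen right beside a polymer. I suspect an upward creep, which you might blame on ageing and use to reject a good coating.

Under thick pHEMA, another hydrogel, platinum electrodes gain roughly 65% in current magnitude daily when pulsed every 2 minutes, but only about 3% when pulsed hourly. The mechanism is unsettled, and your gel may differ. Run three sensors at 3 minutes and three hourly for the whole two days. Fit magnitude against time and express each slope as percent per pulse. If the groups give similar values, divide your tolerable drift by that figure, and spread no more than that many pulses across a run.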